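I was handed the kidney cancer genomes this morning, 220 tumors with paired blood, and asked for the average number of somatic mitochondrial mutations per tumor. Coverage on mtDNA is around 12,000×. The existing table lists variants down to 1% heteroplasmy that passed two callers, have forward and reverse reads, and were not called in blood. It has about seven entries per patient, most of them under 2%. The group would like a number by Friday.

I should count above 5% and go lower only if the substitution spectrum allows it. That crowd under 2% could inflate the average severalfold, because systematic errors can survive deep coverage and every filter used here. I'll plot the 1–2%, 2–3% and 3–5% calls against those above 5%, which should be mostly heavy-strand C>T and light-strand T>C outside the control region. Extra T>G or weaker strand bias means a bin gets reported as unresolved. I'll lose some real mutations, but the cutoff moves only if every added bin matches.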